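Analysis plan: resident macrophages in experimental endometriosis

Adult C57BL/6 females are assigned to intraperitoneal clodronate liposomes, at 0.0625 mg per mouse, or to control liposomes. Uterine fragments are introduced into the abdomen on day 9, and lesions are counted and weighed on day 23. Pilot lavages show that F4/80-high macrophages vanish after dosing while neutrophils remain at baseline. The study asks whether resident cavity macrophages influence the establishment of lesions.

A difference in lesion burden will initially be interpreted as an effect of depleting macrophages at multiple sites. Lavage alone cannot justify a narrower claim, since this dose escapes through the lymphatics, removes most Kupffer cells and appears to reduce omental macrophages.

Attribution to cavity cells will require reversal in a third arm, in which depleted mice receive 100,000–200,000 purified cavity macrophages from congenic donors on day 8. Donor cells will be traced in both lavage and omentum, as they may settle in either.

To document the spread of depletion, we will analyse cavity cells, liver and omentum against controls on days 1, 9 and 23. The Kupffer gate will include every F4/80-high, CD11b-intermediate cell. Both cell number and percentage positive for TIM4 will be tabulated, and a recovered number with a low percentage will be read as replacement. Omental TIM4 will be assessed separately in CD102-positive and CD102-negative cells.

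Late TIM4 values may understate replacement, so any longer follow-up will use shielded marrow chimeras. Omental depletion is not firmly established, and the day 1 counts will test it directly.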